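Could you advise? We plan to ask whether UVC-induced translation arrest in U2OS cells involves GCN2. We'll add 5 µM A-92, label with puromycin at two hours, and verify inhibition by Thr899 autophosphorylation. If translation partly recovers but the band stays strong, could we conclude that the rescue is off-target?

You would be calling an enzyme intact from one output, and outputs that saturate easily hide substantial losses. In immunodeficient mice, a poorly colonising Borrelia mutant can reach normal numbers, probably because growth levels off for both strains.

Your band might similarly need only a little GCN2 activity, though that is untested. You could then dismiss a real role for the kinase.

So no: A-92 can shut down eIF2α phosphorylation and barely touch Thr899. Experience differs among labs, so check yours. Blot phospho-Ser51 and total eIF2α across vehicle and twofold steps from 1.25 to 20 µM, with and without UVC. Do your labelling at the lowest dose that prevents the stress response without raising phospho-eIF2α alone, and compare it with GCN2 knockdown, which should give a similar rescue.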